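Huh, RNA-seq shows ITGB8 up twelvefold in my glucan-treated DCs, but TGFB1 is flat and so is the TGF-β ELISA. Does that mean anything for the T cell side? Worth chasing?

Yes, chase it. ITGB8 encodes the limiting subunit of integrin αvβ8, which DCs use to activate latent TGF-β, so T cells could receive more signal without any more being made. Standard ELISAs use acid activation and report total TGF-β, including that from serum, so they would miss this. Alongside glucan-induced IL-1β, IL-6 and IL-23, I'd expect it to favor Th17 cells that make less IFN-γ.

Check that the raw counts are respectable and the rise holds across donors, then go straight to blocking. Treat DCs with glucan for 48 hours, since β8 protein takes many hours to build up and adding T cells early can hide its effect. Wash, and add an αvβ8-blocking antibody at about 20 µg/mL, 30 minutes before the naive CD4s. Compare with isotype, pan-TGF-β neutralization with 1D11, and untreated DCs in three donors. Stain for IL-17, IFN-γ and FOXP3 on day five or six.

If both blockers similarly raise the fraction of IL-17+ cells making IFN-γ, you have a good case, even if total IL-17+ frequency holds steady. If only 1D11 works, suspect another activation route or incomplete integrin blockade, and try blocking during glucan treatment too. If neither does, I'd move on. ITGB8 knockdown is the fallback if the antibody is hard to source.

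To show activation directly, culture TGF-β reporter cells in contact with the DCs, with and without the blocker. Supernatant alone can read negative because αvβ8 works at the cell surface.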